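An immunologist would naturally assume that cells carrying a Rorc reporter, but lacking T cell receptor staining, are innate lymphoid cells. Yet T cells carry the reporter too, and those showing little receptor can outnumber the intended cells in the count.

A biochemist may similarly take c-Jun in a mitochondrial fraction as proof of stray nuclei, although in some cells mitochondria contain it themselves. Both workers trust a label to be exclusive, and so attribute to one source what belongs to two.

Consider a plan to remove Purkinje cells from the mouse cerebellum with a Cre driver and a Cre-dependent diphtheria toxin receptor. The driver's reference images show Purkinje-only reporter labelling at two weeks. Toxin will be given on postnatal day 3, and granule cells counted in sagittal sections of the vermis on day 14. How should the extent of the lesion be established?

Exclusivity is again being borrowed, this time from an older animal. Purkinje cells correspond to the intended lymphoid cells, and granule precursors might be the hidden T cells. If so, the direct lesion would be underestimated and the importance of Purkinje support exaggerated.

That possibility needs testing, because a reporter can be negative at the endpoint in a vulnerable population, even though recombination is irreversible. With Slc6a4-Cre (208Ito), weak cortical layer 6 labelling disappears during the first week, yet toxin at birth roughly halves the layer's Tbr1-positive neurons, probably by direct killing.

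Accordingly, map the whole cerebellum in day 3 reporter pups, including the external granule layer, and record even faint signal. Stain treated animals for dying cells and microglia daily through day 14, as off-target death may crest five or six days after dosing and then vanish. Count survivors in every layer against toxin-treated Cre-negative littermates.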